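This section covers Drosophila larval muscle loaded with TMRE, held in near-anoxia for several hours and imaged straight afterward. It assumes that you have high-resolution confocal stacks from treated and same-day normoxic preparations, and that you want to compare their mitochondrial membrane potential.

Averaging all TMRE fluorescence is customary, but it can hide depolarization. In hypoxic worms, TMRE also stains mitochondrial protein aggregates as puncta.

1. Look for puncta first, because this is unconfirmed in flies. If there are none, skip exclusion.
2. Detect them identically in both groups, dilate by one resolution width and remove them from the mitochondrial mask, because they can inflate intensity.
3. Report the remaining background-subtracted median relative to controls, because medians resist missed spots.
4. Count puncta separately and check them against an aggregate reporter, because polarized fragments look similar.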